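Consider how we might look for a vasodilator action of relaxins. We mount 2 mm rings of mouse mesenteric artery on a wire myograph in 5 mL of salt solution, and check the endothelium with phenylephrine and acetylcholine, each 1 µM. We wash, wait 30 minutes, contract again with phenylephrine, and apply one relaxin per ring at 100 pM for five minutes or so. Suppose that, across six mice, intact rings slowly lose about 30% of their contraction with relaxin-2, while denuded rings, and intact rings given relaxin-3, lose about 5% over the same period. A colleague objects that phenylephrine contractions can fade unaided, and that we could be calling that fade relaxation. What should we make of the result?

We notice first that the relaxation is slow, and a slow loss of tension is just what a fading phenylephrine contraction looks like. With only the relaxin-2 traces in hand, we could not tell the two apart. For fade to explain our result, however, it would have to reach about 30% in five minutes in intact rings whichever peptide we added.

The denuded rings do not settle this alone. The endothelium releases dilators even without an added relaxant, so intact rings might fade faster than denuded ones. The telling comparison is with the intact rings given relaxin-3. They have the same endothelium, and have been through the same acetylcholine check, wash, rest and second contraction, yet they lose only about 5% over the same period. If relaxin-3 is inactive at this concentration, that 5% is our fade, and if it dilates slightly, the fade is smaller still. To conceal a large fade, relaxin-3 would have to constrict at 100 pM by just enough to bring those rings level with the denuded ones, a coincidence we have no reason to expect. Nor is it likely that, across six mice, the rings prone to fading happened to be those given relaxin-2.

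We can therefore put spontaneous fade at about 5% or less, which leaves roughly 25 percentage points of relaxation attributable to relaxin-2. The denuded rings now tell us what that response depends on, since removing the endothelium reduces it to the background level.

Our answer to our colleague is that the experiment already measures the fade, and it is far too small to account for the effect. At 100 pM, relaxin-2 relaxes mouse mesenteric arteries within minutes by an endothelium-dependent mechanism, while relaxin-3 has no evident effect at the same concentration.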